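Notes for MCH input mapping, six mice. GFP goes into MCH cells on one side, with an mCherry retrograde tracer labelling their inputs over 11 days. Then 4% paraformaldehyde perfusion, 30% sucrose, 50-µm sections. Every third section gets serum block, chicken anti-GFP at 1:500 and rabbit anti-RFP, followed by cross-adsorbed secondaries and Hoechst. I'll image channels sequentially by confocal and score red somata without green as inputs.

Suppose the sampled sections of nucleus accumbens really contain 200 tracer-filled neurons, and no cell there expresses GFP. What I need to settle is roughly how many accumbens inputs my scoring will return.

With no GFP-expressing cells in the accumbens, I would lose an input only if I missed its red signal or wrongly called it green.

Could the anti-GFP stain label cells that lack GFP? To lower the count by even 10%, it would have to make twenty red somata convincingly green. Chicken anti-GFP at 1:500 with a serum block is routine, and mCherry is a coral-derived protein different enough from jellyfish GFP that these antibodies ordinarily don't recognize it. Cross-adsorbed secondaries and sequential imaging largely remove the other routes from red to green. I would expect faint, diffuse background, easily distinguished from the real GFP cells in the hypothalamus.

Green MCH axons could also pass close to red somata, but confocal sections distinguish a thin fibre from a filled cell body around a Hoechst-stained nucleus. That might make a few cells ambiguous at most.

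As for missing red cells, eleven days of expression plus anti-RFP amplification should make filled somata bright, and 50-µm sections are ordinarily manageable for staining and imaging through their depth. Any losses should be a handful of dim or cut cells.

I expect the scoring to return about 200 accumbens inputs, perhaps slightly fewer, and I would use it as planned. The 200 are already in the sampled sections, so taking every third section doesn't reduce that number. Multiplying by three would apply only to a rough estimate for the whole nucleus.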